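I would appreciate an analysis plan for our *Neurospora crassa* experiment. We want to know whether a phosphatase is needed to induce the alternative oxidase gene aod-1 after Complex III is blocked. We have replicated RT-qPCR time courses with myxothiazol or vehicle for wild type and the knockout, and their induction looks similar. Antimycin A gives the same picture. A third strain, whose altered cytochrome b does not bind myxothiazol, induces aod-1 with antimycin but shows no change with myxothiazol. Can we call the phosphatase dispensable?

Yes, provided the numbers bear out the curves. A retained response is misleading when the drug also turns on the gene by a route unrelated to its target, as cyanide appears to do in *Candida albicans*. Your cytochrome b strain settles that point. It can still induce aod-1, yet myxothiazol does nothing when it cannot bind Complex III. Antimycin also gives the same answer in the knockout, so go ahead with the standard analysis.

1. Normalize aod-1 to stable reference transcripts, and express every sample on the same linear scale.

2. Subtract the time-matched vehicle value from each treated value.

3. For each drug, divide the knockout's increase by the wild type's increase at times when the wild type is clearly induced.

4. Estimate uncertainty from the biological replicates, and inspect the curves for a delay.

If the ratios sit near one and the intervals exclude a meaningful loss, state that the phosphatase is not required for aod-1 induction by Complex III inhibition in your growth conditions. You need no additional strains or inhibitors for that claim.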